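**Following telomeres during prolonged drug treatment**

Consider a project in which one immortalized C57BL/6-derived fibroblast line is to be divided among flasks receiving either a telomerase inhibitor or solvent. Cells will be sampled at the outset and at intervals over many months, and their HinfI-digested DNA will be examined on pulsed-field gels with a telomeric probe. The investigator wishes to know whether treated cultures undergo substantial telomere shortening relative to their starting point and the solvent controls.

A terminal restriction fragment consists of a repeat tract and the adjacent DNA out to the nearest cutting site. Its length is therefore greater than that of the repeats. For fibroblasts of this background, the HinfI mean stands about 10 kb above the median obtained by sequencing.

This becomes a problem when fragment size is quoted as repeat length, or used to equate mouse with human telomeres. The gap need not be equal in the two species, and a claim of human-length telomeres requires long-read sequencing. Here, however, every flask descends from the same line, and only a substantial change is sought. The cultures share their subtelomeric cutting sites, so a large loss of repeats appears as a fall in fragment length. The standard procedure is appropriate.

1. Maintain replicate treated and control cultures, and record population doublings at each harvest. Loss of repeats depends on cell division, and the drug may alter growth.

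2. Isolate high-molecular-weight DNA by one method throughout. Examine an undigested portion, because broken DNA can produce a misleadingly low smear.

3. Digest thoroughly with HinfI, since partial digestion makes fragments appear longer.

4. Load equal quantities of starting, control and treated DNA on the same gel, with size markers covering the whole range. This keeps differences between runs out of the comparison.

5. Hybridize with the telomeric probe, image without saturation, and apply the same background correction and calculation of the mean to every lane.

6. Subtract each later mean from the starting mean, and compare the losses in treated and control cultures at similar doublings. Present them as changes in terminal restriction fragment length.

No offset correction or sequencing is needed for this question. If the treated cultures show a large, reproducible decline beyond that of the controls, conclude that treatment substantially shortens telomeres in this line.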